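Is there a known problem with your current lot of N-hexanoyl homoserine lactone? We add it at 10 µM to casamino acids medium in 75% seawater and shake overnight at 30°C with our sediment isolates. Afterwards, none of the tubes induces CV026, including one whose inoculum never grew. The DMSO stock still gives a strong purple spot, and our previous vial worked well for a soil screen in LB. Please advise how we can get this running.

The likeliest cause is your medium. Casamino acids in seawater can abolish the CV026 response to 10 µM C6-HSL without any cells, making every isolate look like a degrader. I can't check lot reports here, but the strong purple spot shows your stock is active, and the tube without growth points to a problem independent of your isolates.

Alkaline opening of the lactone ring and interference with CV026 are both possible, so buffering alone may not fix it. Grow the isolates as usual without AHL, pellet 0.5 mL, wash once, and resuspend in 0.5 mL PBS with 10 µM AHL. Shake overnight at 30°C beside cell-free PBS with AHL, check that the pH stays below 7.5, and test the supernatants. This can miss secreted enzymes or isolates that need more salt.

Too little AHL may also be reaching CV026, since your stock is much more concentrated. To distinguish the causes, incubate 10 µM AHL overnight in sterile medium with and without 50 mM MOPS at pH 6.5 to 6.8, then test beside fresh 10 µM dilutions in medium and LB. If only the unbuffered overnight sample fails, it is pH. If fresh medium fails but LB works, use PBS, dilute samples twofold or extract with acidified ethyl acetate. If both fresh samples fail, load 50 µL per well or try 25 µM, and send us the lot number if the response remains weak.

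In the screen itself, count isolates as degraders only when the incubated cell-free control still gives purple.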